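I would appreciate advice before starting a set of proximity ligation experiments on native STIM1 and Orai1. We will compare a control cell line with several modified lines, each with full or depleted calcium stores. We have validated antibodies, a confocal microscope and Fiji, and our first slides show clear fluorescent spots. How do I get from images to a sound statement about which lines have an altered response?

Measure spot count, area and intensity, and choose your primary readout from controls before comparing the lines. Depletion concentrates these proteins at ER-plasma membrane junctions and may produce more spots or larger ones. An unchanged count therefore cannot establish unchanged association. Results differ between labs for untested reasons, so verify the behaviour locally and treat these settings as starting points.

1. Run independent pilots with stimulated and unstimulated control cells, plus single-antibody controls. Process compared samples together with identical amplification times.
2. Collect unsaturated images with several pixels across the smallest spot. Keep plane selection or projection consistent, remembering that projections can merge spots at different depths.
3. Define cell outlines independently of the ligation signal, then subtract background.
4. Derive one threshold per experiment from the single-antibody controls and confirm that it keeps unstimulated spots. Thresholding each image automatically would distort area comparisons.
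5. Run Analyze Particles in each cell with a minimum size that removes noise. Avoid watershed, circularity filtering and a tight maximum size, since these break up or remove enlarged spots.
6. Save count, total area and integrated intensity. Calculate mean spot area in µm² as total area divided by count, leaving it undefined where there are no spots.
7. Select the measure that most reproducibly separates stimulated from unstimulated pilot cells. This is the most important decision, and count is a fine choice if it performs best. Use the pilot's effect size to plan replication.
8. In the main experiments, calculate the response to depletion within each line, then compare responses between lines across independent repeats.
9. Confirm that area and intensity agree and that slightly different thresholds give the same conclusion. Then see whether the differences track store-operated calcium entry.

If you report area, present it as a relative index of proximity, because it does not give the number of complexes.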